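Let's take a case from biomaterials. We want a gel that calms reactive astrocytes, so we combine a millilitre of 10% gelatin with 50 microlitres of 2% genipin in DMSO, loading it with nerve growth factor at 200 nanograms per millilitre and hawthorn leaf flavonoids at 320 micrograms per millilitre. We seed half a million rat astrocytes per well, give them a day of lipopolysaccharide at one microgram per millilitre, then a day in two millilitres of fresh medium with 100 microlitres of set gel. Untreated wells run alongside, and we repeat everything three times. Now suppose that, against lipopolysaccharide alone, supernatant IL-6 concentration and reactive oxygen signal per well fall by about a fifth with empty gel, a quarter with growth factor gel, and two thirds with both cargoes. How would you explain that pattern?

I'll start with what can reach the cells. Each piece of gel holds about 20 nanograms of growth factor and 32 micrograms of flavonoids, so complete release gives roughly 10 nanograms and 15 micrograms per millilitre. Both are plausible active doses, although genipin can tether some protein and gelatin will retain some polyphenol.

The empty gel isn't necessarily inert. It could supply at most about 200 micromolar genipin and 0.25% DMSO. Gelatin's amines outnumber genipin severalfold, so most should be consumed, but a remainder could dampen inflammation or cost some cells.

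That makes me wonder about cell number, since both readouts are per well and fall together. Losing a fifth of the cells to leachate or contact with the gel is conceivable. However, the gel is common to all three treatments, so adding flavonoids would have to remove over half of the remaining cells to explain the largest drop. That seems unlikely at 15 micrograms per millilitre or less.

Next I follow the signals. IL-6 could enter the gel, but that is only about 5% of the volume, so losing a fifth would take real binding, which wouldn't explain the reactive oxygen result. Flavonoids could intercept oxidants before the probe does, or quench its signal, but that wouldn't explain the IL-6 result. Reduced activation accounts for both more simply.

My reading is that the flavonoids do most of the work, scavenging oxidants and damping NF-κB-driven IL-6 production. The gel has a modest effect of its own, possibly from residual genipin. Growth factor adds little, which fits astrocytes having little TrkA, and a fifth versus a quarter may be no difference at all. I wouldn't claim synergy without a flavonoid-only gel, and I'd count viable cells before calling the empty gel's effect anti-inflammatory.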